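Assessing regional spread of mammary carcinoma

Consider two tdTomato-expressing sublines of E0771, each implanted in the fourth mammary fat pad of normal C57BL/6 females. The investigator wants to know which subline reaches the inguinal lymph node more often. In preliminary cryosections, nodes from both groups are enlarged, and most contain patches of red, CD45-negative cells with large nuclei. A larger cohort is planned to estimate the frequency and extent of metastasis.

Such patches must first be distinguished from follicular dendritic cells (FDCs). In a host with intact immunity, FDCs retain tumour-derived tdTomato independently of metastasis. Being CD45-negative, large-nucleated and interconnected, they survive both leukocyte exclusion and a requirement for clusters. Including them turns uninvolved nodes positive and draws the ratio between groups towards one.

Nodes should be taken at equal primary tumour sizes, since a fixed day mixes growth with dissemination. Three or more separated levels are stained for CD21/35, IgD and DAPI. IgD outlines each follicle, and any lacy red signal following its CD21/35-bright network is excluded. Neighbouring sections stained for CD169 and LYVE-1 reveal lymphatics and sinus macrophages, whose ingested red granules are also excluded.

A blinded reader then accepts only whole, nucleated cells with red cytoplasm and none of these markers, typically in the subcapsular sinus. Each mouse is classified against a preset cutoff, and burden equals 100 × total confirmed tumour area / total node area.

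Because support comes from a single mammary model, verify locally by examining follicle-confined signal with confocal z-stacks.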